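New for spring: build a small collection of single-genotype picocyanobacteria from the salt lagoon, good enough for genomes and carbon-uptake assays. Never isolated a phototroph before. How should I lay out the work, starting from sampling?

I'll enrich at the lagoon's own salinity, clone twice, and aim for about ten distinct strains in six to nine months. Clonal cultures with some bacteria will do for genomes, but I'll want axenic ones for clean carbon-uptake measurements.

I'll collect a litre from each of three or four sites, recording salinity, temperature and pH, plus 20 litres for medium. The same day, I'll freeze a filter for community DNA, check for small autofluorescent cells, and gravity-filter the inoculum through 3 µm and then 1 µm polycarbonate to remove most grazers and larger algae. Keeping some of the 3 µm filtrate covers larger cells.

Enrichments go into sterile lagoon water with quarter-strength SN nutrients and B12, or salinity-matched dilute BG-11 if the site is brackish. I'll start 25 mL cultures near 20 to 22 °C, at 10 to 30 µmol photons per square metre per second on a 12-hour day, since too much light easily kills new isolates. Cycloheximide at 50 to 100 µg/mL suppresses eukaryotes if needed, though it's toxic to handle. Colour should appear in two to six weeks. Diluting fresh filtrate directly into 96-well plates as well will catch types that enrichment loses.

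For cloning, I'll pour-plate in 0.3% low-melting-point agarose with 1 mM sodium sulfite, allow four to six weeks, and pick both green and pink colonies into 1 mL. Dilution to extinction suits strains that won't plate, and single-cell sorting is less work if available. Sparse cells are peroxide sensitive, so I'll add catalase, scale up no more than fivefold, and always keep the parent culture.

Pour-plate colonies often carry bacteria, so for the second round I'll embed a helper such as Alteromonas in the agarose at 100,000 cells/mL and overlay a 0.2 µm polyethersulfone filter. Using cultures where cyanobacteria well outnumber contaminants, I'll spot 10 µL drops averaging one cell and dry them completely in a sterile hood. The helpers support growth through the filter, while contaminants can't swim to colonies. Colony counts matching the input support clonality. Not every strain grows this way, so I'll include undiluted control spots and keep pour plates going.

I'll choose distinct clones by ITS or petB sequencing, check purity with SYBR staining and test broths, and cryopreserve early in 5 to 8% DMSO, with a test thaw. Long-read sequencing at about 50-fold coverage should give good genomes. For labelled bicarbonate uptake, I'll use acclimated, exponential cultures with dark controls, and measure dissolved inorganic carbon, since lagoon water can differ greatly from seawater.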